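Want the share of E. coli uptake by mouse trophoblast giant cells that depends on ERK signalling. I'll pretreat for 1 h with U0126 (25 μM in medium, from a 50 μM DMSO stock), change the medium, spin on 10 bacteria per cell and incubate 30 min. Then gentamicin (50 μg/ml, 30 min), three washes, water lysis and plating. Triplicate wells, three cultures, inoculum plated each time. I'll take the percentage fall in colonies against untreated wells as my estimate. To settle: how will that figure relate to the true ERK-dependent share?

A gentamicin protection assay counts bacteria sheltered inside host cells with intact membranes. Colonies track uptake only if treated and control wells retain similar numbers of living, attached cells. Dead cells take up nothing, leaky cells let gentamicin in, and detached cells leave with the washes.

Could the pretreatment kill the giant cells? An hour of 25 μM U0126 would ordinarily be tolerated. However, reaching 25 μM from a 50 μM stock means mixing equal volumes of stock and medium, so the cells would sit in 50% DMSO. That is roughly 7 M, and at least a hundred times the usual 0.1–0.5%. An hour of it at culture temperature will badly damage membranes, and the return to normal medium adds an osmotic shock. Most cells will die or detach. Changing the medium spares the bacteria from the solvent, but the host cells are already lost.

The untreated wells suffer none of this, so I should expect colonies to fall by close to 100% whether ERK accounts for most of the uptake or none of it. Triplicates and three cultures would only reproduce the artefact, and plating the inoculum says nothing about the host cells. A matched 50% DMSO control would reveal the damage but leave almost no uptake to compare.

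As planned, the figure will overstate the ERK-dependent share, unless that share happens to be nearly total, and it cannot be corrected afterwards. I'll make a 25 mM stock and dilute it 1:1,000, with 0.1% DMSO in the control wells. Because U0126 is reversible, I'll keep it present during infection, and use parallel wells to confirm equal viable cell numbers and suppressed phospho-ERK. The percentage fall against vehicle will then be a reasonable estimate.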